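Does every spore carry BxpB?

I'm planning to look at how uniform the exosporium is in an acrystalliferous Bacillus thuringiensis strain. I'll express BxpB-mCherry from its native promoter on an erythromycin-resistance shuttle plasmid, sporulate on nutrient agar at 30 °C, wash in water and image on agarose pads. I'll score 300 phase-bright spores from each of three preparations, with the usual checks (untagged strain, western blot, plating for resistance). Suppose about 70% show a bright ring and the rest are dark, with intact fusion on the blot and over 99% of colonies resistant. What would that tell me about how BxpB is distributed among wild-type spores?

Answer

A dark spore would be one without detectable mCherry, and the question is how far that is from one without BxpB. Cleavage of the tag is a poor explanation if the blot shows intact fusion, although a pooled sample says nothing about spores that never made any. Sampling noise is no explanation either, since 900 spores will pin down a 70% fraction well, and water washing is unlikely to strip the entire exosporium from nearly a third of them.

Being acrystalliferous is mostly helpful here, because there are no crystals to confuse the scoring. Such strains have often been cured of native plasmids, which limits generalization to the parent, but gives no particular reason to expect BxpB to disappear from some spores.

The shuttle plasmid deserves more thought. BxpB is made in the mother cell and assembled onto the spore from outside, and that mother cell then lyses. Your colonies descend from the forespore. Resistance above 99% therefore argues well against widespread loss during growth, but it does not measure how many copies each mother cell had after asymmetric division. One plasmid in the spore is enough to found a resistant colony, whether its mother had plenty, few or none. A native promoter does not remove that variation in dosage.

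Meanwhile, as you describe it, the chromosomal bxpB gene is still present. Every mother cell can supply untagged protein, which may compete successfully with the bulkier fusion for places in the basal layer. Uneven reporter supply could thus give bright and dark spores with perfectly normal amounts of total BxpB, while passing all your checks.

I would read the result as 70% of spores detectably incorporating a plasmid-encoded fusion, entirely compatible with every wild-type spore carrying BxpB. I think a reporter effect is considerably likelier than true absence, though its mechanism would remain open. Before claiming heterogeneity, put the fusion at the native locus as the only copy and score the spores again.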